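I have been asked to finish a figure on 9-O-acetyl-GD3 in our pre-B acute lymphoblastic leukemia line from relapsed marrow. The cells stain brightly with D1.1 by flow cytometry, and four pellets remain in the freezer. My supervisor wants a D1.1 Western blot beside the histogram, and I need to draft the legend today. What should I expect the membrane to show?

The usual prediction is an empty lane because the antigen is a lipid, but that overlooks similar sugars on proteins, whose O-acetylation can survive SDS-PAGE and transfer. I should expect numerous bands, including one around 100 kDa attributed to sialylated nucleolin and another around 75 kDa. That pattern rests largely on one line, so I will check ours by immunoprecipitating nucleolin and blotting with D1.1. My legend cannot credit the flow signal to ganglioside alone. I will save two pellets for alkali-free lipid extraction and thin-layer immuno-overlay.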